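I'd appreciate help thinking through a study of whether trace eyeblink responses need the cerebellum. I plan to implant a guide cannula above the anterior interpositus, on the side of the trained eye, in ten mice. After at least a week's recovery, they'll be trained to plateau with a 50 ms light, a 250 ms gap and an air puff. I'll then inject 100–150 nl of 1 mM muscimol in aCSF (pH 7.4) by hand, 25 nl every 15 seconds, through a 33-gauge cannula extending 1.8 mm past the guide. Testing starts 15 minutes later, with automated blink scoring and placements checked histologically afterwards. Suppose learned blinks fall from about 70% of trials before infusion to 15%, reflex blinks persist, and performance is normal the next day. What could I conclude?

Your comparison is with the pre-infusion baseline, so it includes any effect of inserting the injector and adding fluid. To explain the result, though, that disturbance would have to remove about four-fifths of learned blinks across the group, persist through testing and disappear overnight. That is unlikely with a fine injector and 100–150 nl of pH-matched aCSF delivered at roughly 100 nl per minute, followed by 15 minutes to settle. Muscimol readily produces exactly this strong suppression lasting hours. An aCSF session in the same mice would document the distinction, and I would expect responding to stay near baseline.

With placements confirmed, you could reasonably conclude that activity in or around the ipsilateral anterior interpositus is needed for normal expression of trace blinks learned with a 250 ms gap. Preserved reflexes show that the mice can still sense the puff and close the eyelid, and next-day recovery argues against lasting damage. Because you inactivated after training, the conclusion concerns performing the learned response, rather than acquiring it or where it is stored.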